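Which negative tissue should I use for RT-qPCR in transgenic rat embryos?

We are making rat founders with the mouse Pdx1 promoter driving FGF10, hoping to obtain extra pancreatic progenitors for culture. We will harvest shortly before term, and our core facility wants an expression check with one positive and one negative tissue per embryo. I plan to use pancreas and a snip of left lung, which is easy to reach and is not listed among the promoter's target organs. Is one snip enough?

Use matching tissues from nontransgenic littermates as negatives, and test the whole lung as a likely expression site.

Mouse lung expresses PDX1 faintly at the bud stage and then loses it. FGF10 seems to preserve and expand those cells, so expression lasts and about half of founders develop malformed lungs. Sometimes only one lobe is involved, so a clean snip proves little. Whether rats behave alike is something you will have to test.

List the FGF10-responsive foregut organs and stain their wild-type buds for PDX1 at long exposure. At harvest, keep these organs from every founder, looking for oversized lung lobes with widely spaced terminal branches. Divide each lobe between its own RNA tube and its own histology block. Run transgene-specific RT-qPCR with no-RT controls, and do in situ hybridization at several depths, because the secreting cells may form tiny clusters.

Recurrence in independent founders points to the construct. Lingering PDX1 on co-staining with FGF10 supports progenitor maintenance, though missing repressor elements could contribute. Normal-looking transgenic lobes are only comparisons, as they may have encountered FGF10 earlier.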